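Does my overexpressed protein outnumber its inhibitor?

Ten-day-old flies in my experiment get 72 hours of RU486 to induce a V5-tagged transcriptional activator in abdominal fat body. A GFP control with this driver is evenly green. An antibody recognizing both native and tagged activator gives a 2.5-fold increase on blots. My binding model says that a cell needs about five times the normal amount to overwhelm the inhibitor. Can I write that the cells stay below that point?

You can't say that until you have seen how the activator is distributed. A 2.5-fold average could mean that all cells are below your limit, or that a minority are well above it. Even GFP does not distinguish these cases, because each construct's product can be made and cleared differently from cell to cell. It isn't known how often this occurs, so test your own line.

1. Prepare flies of the same age, with and without the same 72-hour RU486 dose, and immunostain for V5. This is the step that decides your answer.
2. Use DAPI to identify every fat body cell, including those with no V5. Image below saturation and subtract background from each measurement.
3. Compare the histograms. If all cells brighten together, 2.5-fold is a fair per-cell value and your statement stands. Otherwise, define positives against the uninduced controls and count their share, f, in each animal.
4. Convert the blot ratio, B, using R = [B − (1 − f)r]/f. Here R is the responders' mean and r is the remaining cells' level, both relative to baseline. For illustration, f = 0.15 with r = 1 gives R = 11, more than twice your limit. This treats cell sizes and baselines as similar. Unseen weak induction in the negatives would put the true value lower, whereas unresponsive carcass tissue in the lysate would put it higher.
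5. Resample your biological replicates and move the cutoff to see whether R stays on the same side of five. Check it against imaged intensities, ideally with the antibody that detects both forms, remembering that nuclear and total protein can differ.
6. Solve the binding model once for each population, then average the outputs by their shares. Strong target activation confined to responders may appear small in whole-tissue RNA.

Should staining prove impossible, present 2.5-fold as the tissue mean and show predictions over a range of f.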